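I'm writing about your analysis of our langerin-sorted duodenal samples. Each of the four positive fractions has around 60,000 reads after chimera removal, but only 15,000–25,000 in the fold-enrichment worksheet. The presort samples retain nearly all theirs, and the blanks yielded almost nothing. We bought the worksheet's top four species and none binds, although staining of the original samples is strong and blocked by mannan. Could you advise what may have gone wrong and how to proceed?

My analysis may have dropped your real binders, since 58 to 75% of the positive reads are missing. Please hold further purchases and check these causes in order.

1. Most likely, taxa undetected before sorting were excluded because their enrichment meant dividing by zero, yet sorting can concentrate rare binders. Compare the worksheet with the full post-chimera table and list these variants separately, unscored, since a pseudocount would dictate their enrichment. Prioritise those recurring across positive fractions and scarce in blanks, even skin or environmental organisms.

2. A taxonomy filter may have removed unnamed or host sequences. BLAST the most abundant missing variants and reinstate the bacterial ones.

3. If no new candidates emerge, the purchased strains may carry different glycans from your donors' strains.

Then sort and culture from the original samples, choosing media for candidates from both lists, and confirm isolates with mannan and EGTA blocking. Contaminants can bind too, so check the original material by targeted qPCR before calling these new binders duodenal residents.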